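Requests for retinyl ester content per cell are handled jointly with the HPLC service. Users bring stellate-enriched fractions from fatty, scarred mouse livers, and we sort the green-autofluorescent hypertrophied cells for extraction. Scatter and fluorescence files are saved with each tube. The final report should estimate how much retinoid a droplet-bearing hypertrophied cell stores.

1. Resolve the green population on linear side scatter, from 561 nm where possible, because log scaling hides the bands.
2. Collect medium scatter only. Taking the top band would fill the extract mainly with opaque cells that fluoresce but have no distinct droplets.
3. Fix the upper boundary by microscopy of test sorts, at the point where opaque cells predominate. It differs between instruments.
4. Count intact cells in an aliquot before same-day extraction, and report that fraction with the result. Expect roughly half, so the per-cell value describes a mixture.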